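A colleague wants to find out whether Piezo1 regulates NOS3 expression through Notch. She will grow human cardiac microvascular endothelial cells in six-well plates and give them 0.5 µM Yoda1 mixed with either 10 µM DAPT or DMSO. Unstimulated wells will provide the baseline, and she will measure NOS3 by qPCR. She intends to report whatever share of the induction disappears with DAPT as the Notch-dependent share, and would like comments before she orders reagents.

The plan needs a calcium measurement and a second blocker. Under these conditions DAPT reduces the calcium response to Yoda1 by about 30%, although the evidence for that figure is limited. Her DAPT wells will have both a blocked protease and a weaker upstream signal. Whether the weaker signal is enough to trim NOS3 induction is unknown, so a modest loss could not be assigned to Notch, or even to γ-secretase.

The first addition matters most. She should record calcium with each inhibitor and its vehicle, matching the cells, doses and timing of the qPCR experiment. She can load 2 µM fura-2-AM for one hour, wash for 30 minutes, take a 60-second baseline and add Yoda1, leaving some wells without agonist. The quantity to compare is the area under the baseline-subtracted 340/380 ratio. She should not deduct the percentage fall in calcium from the fall in NOS3, since the two need not be proportional.

Next, she should add an arm with 5 µM GI254023X. This ADAM10 inhibitor suppresses Notch1 cleavage and target gene induction in her cell type with no detectable change in the calcium response.

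She should also show that both drugs block the pathway. With 0.2 µM Yoda1, she can blot for cleaved Notch1 at 30 minutes and measure HES1, HEY1 and DLL4 transcripts at two hours. Everything should be normalised to the shared vehicle control, because both drugs lower basal cleaved Notch1, and dividing by a value near background gives unreliable fold changes.

Both proteases have other substrates, so NOTCH1 knockdown is worth trying if she wants to name the receptor. Any knockdown, including ADAM10, needs its own calcium check.

I would approve the plan with this reading agreed beforehand. If DAPT leaves her calcium response intact, the confound is unlikely. If calcium falls, she credits the pathway only when a blocker that spares calcium in her hands also reduces NOS3 induction. If DAPT alone reduces it, she reports an inconclusive result and gives weaker calcium signalling as one possible reason.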